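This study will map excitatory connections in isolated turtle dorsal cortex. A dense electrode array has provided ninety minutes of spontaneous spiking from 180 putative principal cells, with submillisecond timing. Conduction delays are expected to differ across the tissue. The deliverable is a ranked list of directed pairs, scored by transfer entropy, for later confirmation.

Before ranking, we will discard anticorrelated pairs, which are usually unconnected yet can crowd the highest scores because transfer entropy also rewards predicting silence. Since real synapses can appear negative at a mismatched lag, we will first scan lags using 1 ms bins and locate each pair's cross-correlation peak. There we will compute the score, retaining it only if the target fires more often after a source spike than after source silence. We will report the fraction of top scores removed. This combination is untested, so we will check precision in simulations resembling our recordings.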